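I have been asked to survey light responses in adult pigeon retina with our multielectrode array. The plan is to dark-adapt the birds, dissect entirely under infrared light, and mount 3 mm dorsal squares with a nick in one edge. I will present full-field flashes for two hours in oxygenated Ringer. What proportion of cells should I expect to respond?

Bleaching is the obvious worry, but the infrared dissection takes care of it.

What remains is that I shape the tissue while it can still react, and preparation can provoke cells into abandoning the state I hope to observe. Drugs used to hold ribosomes still can do this. Given too heavily, they reduce a protein association they were meant to preserve, probably through the cell's own stress response.

For me, the provocation would be the corners and the nick. In chicks, corners tend to set off spreading depression, a wave that suppresses responses across the piece. I suspect pigeons share this. I can't predict a proportion, but it would err low, and I might label healthy cells unresponsive.

So I'll dissect in high magnesium, sketch the orientation, and cut rounded pieces 2–3 mm across from never-folded retina, giving up area if necessary. To check the suspicion, I'll watch a few squares alongside them. If it is right, milky fronts should start at corners, and rounded pieces should respond more steadily.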